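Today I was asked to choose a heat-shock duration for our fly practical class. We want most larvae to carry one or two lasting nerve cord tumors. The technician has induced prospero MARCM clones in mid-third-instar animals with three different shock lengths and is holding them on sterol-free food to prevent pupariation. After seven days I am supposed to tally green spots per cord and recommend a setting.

Tallying green spots could make me choose too strong a shock. By then the mutant neuroblasts will be largely quiescent-like, and plenty will have Miranda but no GFP, so surviving tumors may seem to have vanished. I need Miranda staining across each entire cord. I will score every separate cluster of surplus neuroblasts as one tumor, including completely dark clusters, and choose the duration from that tally. Independent lineage tracing has not confirmed this scoring rule, so I also want unshocked siblings on the same food, which should show no clusters.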